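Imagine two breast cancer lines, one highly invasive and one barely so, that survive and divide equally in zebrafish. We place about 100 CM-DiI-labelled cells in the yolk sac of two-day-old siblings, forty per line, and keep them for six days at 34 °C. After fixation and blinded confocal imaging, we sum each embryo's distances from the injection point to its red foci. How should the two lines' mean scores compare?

We would expect the highly invasive line to score higher. More of its cells should leave the yolk, enter vessels and lodge in the trunk or tail, and our sum grows with both the number of foci and their distance. Because the lines survive and divide equally, neither gains an advantage simply by having more cells.

We might hesitate because the injection site does not stay still. Over these six days the yolk is absorbed and the intestine grows beside it, which can shift cells that have made no movement of their own. To erase or reverse the ranking, though, this would have to carry the barely invasive cells preferentially, or add enough scatter to drown the difference. We have put the same number of cells in the same place in siblings of the same age, so both lines experience the same remodelling. The displacement is also local, roughly a few hundred micrometres at most, whereas each focus reaching the tail adds a millimetre or two. With forty embryos per line, chance differences in gut development should largely average out.

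Passive movement therefore gives both groups a modest baseline, and we should not expect even the barely invasive line to score zero. Our first expectation holds: the highly invasive line should have the clearly higher mean, with more distant foci, while the other remains mostly clustered near the injection site.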